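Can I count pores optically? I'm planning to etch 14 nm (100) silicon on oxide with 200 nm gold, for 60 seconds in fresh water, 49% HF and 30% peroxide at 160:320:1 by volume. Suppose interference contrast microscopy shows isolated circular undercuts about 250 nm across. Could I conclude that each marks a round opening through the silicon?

Whenever you count signs of activity as finished products, consider whether the process was pushed far enough to deform them. Cultured vessel networks fed too much tumour-conditioned medium respond strongly, for example, yet carry flow unreliably.

For gold on ultrathin silicon, the comparable failure is a long, narrow slit. It occurs at around 0.15 M peroxide even with HF in great excess, probably because leftover oxidant powers sideways cutting above the oxide. That requires a plentiful oxidant supply, so work out yours. The stock is about 9.8 M, and one part in 481 gives 20 mM, with HF near 19 M. The surplus is absent, and these are conditions that give round pores.

So yes, read the images in the ordinary way. A round through-pore lets HF hollow out a circle in the oxide, typically 200–300 nm wide and far larger than the pore itself. Count one pore for each circle.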